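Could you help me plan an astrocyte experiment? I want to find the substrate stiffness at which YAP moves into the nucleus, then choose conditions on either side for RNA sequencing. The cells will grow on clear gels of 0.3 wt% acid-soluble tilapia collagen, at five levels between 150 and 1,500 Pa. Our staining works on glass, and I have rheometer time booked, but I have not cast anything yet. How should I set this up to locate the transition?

Directly crosslinked gels of this collagen stiffen regularly with EDC at an NHS:EDC molar ratio of 0.1, but irregularly at the familiar 0.5, which could leave gaps around your transition. Use 0.1 throughout, with 22, 37, 53, 77 and 100 mM EDC, and skip neutralizing buffer to preserve clarity. Extending the series gains little, because 10 mM barely gels and stiffness flattens beyond 100 mM. The middle doses are interpolated, so measure companion gels. Wash thoroughly, coat identically, plot nuclear YAP against measured modulus, and sequence the conditions flanking any rise.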